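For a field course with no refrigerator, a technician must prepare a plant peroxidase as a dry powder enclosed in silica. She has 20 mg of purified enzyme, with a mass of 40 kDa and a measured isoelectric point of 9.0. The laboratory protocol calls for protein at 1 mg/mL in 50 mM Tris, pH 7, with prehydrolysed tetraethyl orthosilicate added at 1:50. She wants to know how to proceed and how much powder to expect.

Question 1. When does this protocol need a different buffer, and does she need one?

Answer. Proteins that are acidic or close to neutral as a whole can yield virtually no filterable solid in Tris, probably through poor attraction to negatively charged silica. They are better started in glycine. Her enzyme has an isoelectric point of 9.0 and is positive at pH 7, so she should use Tris as written.

Question 2. How does she confirm that the enzyme has been captured?

Answer. She runs the customary 1 mL reaction for an hour, centrifuges at 14,500 × g and rinses the pellet with water. She divides the protein mass in the supernatant and rinse by the starting mass, then subtracts that fraction from one.

Question 3. How does she collect the full batch, and what should it weigh?

Answer. She catches it on a 0.7 μm glass-fibre filter, assays the filtrate, washes the solid and dries it for 24–48 hours. At roughly 2.5–3.5 mg of powder per milligram of enzyme, she can expect about 50–70 mg.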